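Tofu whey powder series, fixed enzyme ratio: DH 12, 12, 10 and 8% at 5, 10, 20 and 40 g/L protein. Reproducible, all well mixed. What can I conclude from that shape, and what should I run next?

The shape suggests inhibition by something that builds up with concentration, either a component of the powder or the peptides released. It can't tell you which. Nor does the plateau prove that 12% is uninhibited, because dilution leaves the contaminant per unit of enzyme unchanged. Simple substrate saturation doesn't explain the fall, because enzyme rises in step. Even so, 40 g/L gives about 2.7 times as many cleaved bonds per litre as 10 g/L.

I'd suspect the powder first, since tofu whey carries coagulant salts, sugars and phytate, along with soy protease inhibitors that matter particularly for trypsin and chymotrypsin. Before running more, dilute the final digests to equal protein and reassay against matching time-zero blanks, if you use a colour or fluorescence assay. Also check that pH held at 40 g/L.

Whether small solutes matter here needs testing, so dialyse some cold against water with a 3.5 kDa membrane until the water's conductivity stays low. Run time courses of untreated and dialysed whey at both 5 and 40 g/L, alongside 40 g/L preheated at 95 °C for 20 minutes. Remeasure and match protein after treatment. If dialysis flattens the trend, small solutes caused it, and if it also lifts 5 g/L, they were lowering the plateau too. Rescue by heat suggests protein inhibitors or poor access, although Bowman-Birk inhibitor can survive heating. Equal early DH with later divergence favours product inhibition, which you can confirm by adding heat-stopped digest to a fresh run and comparing it with undigested, heated whey.

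If you just need 12% from the untreated powder, stay at 10 g/L, or try 20 g/L with half as much enzyme again.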